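What does a score of zero establish? In young adult worms expressing APOE4, a search for lost egg-laying neurons can come up empty although egg laying is failing. The cells survive, with axons that become kinked for unknown reasons, so damage must be scored by shape.

A rat recovering from spinal injury may score zero on a rotating rod because it declines to hold on. Unless attempts are recorded separately, unwillingness passes for inability. Each test demands something additional, cell death or cooperation, and overlooks cases without it.

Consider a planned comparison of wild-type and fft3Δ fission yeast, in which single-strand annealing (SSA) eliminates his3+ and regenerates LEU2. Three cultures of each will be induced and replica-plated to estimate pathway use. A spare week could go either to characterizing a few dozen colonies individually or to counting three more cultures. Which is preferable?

The replicas also demand something additional, and so can overlook real repair. A colony that has annealed but does not grow resembles the damaged neuron that lives, or the able rat that refuses. Further counting would repeat the underestimate of SSA and strengthen a false case for end joining. Refusal can be watched for, but a blank patch of agar offers no such clue.

Choose the individual colonies, because His− Leu− clones of this mutant can contain correctly rebuilt LEU2. Sequence the junction in 10–20 per strain, assign end joining only on seeing its sequence, and leave failed amplifications unresolved. Test for late SSA by qPCR of the product over time, with cutting measured in parallel.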